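## Positive blood cultures sequence well without host depletion

DNA extracted directly from positive blood culture broth is typically already mostly microbial, with only about a third of bases human. In at least one laboratory, the non-depleting QIAamp BiOstic Bacteremia kit gives DNA that sequences well on nanopore flow cells, whereas the host-depleting MolYsis and QIAamp DNA Microbiome kits give dilute, impure DNA and no usable sequence.

Removing human DNA first is the usual instinct, but even perfect depletion would add only about 60% more microbial data from a typical bottle at equal throughput. A failed extract costs the run, and reportedly kills pores on loading.

Carried-over contaminants are the likely explanation for the pore loss. Depletion itself probably contributes to the impurity, as a host-removal spin reportedly spoils BiOstic extracts too, but the kits' purification chemistry could instead explain the difference.

## Extract directly and filter afterwards

By default, extract 1–1.5 mL of untreated positive broth with BiOstic, which takes 1.5 hours. You will still spend some sequencing capacity on human DNA.

If A260/230 is below 2.2 or A260/280 is below 1.8, a workable cleanup is 1.8× AMPure XP beads. This reportedly helps BiOstic extracts with low A260/230 but does not rescue those from the other kits.

Remove human reads computationally; NoHuman at default settings is one workable option. Use ordinary sequencing, since adaptive sampling against human DNA gives slightly more complete assemblies at one hour but less complete ones by eight.

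## Where direct extraction is enough

With BACT/ALERT bottles extracted within 28 hours of flagging and rapid libraries on R10.4.1 flow cells, this approach identifies bacteria and fungi. With about twelve samples per MinION flow cell, assemblies recover about 80% of bacterial resistance genes after five hours of sequencing.

Reliable resistance-gene detection needs about 25-fold coverage, which takes 15–20 hours for *E. coli* and *Klebsiella pneumoniae*. Fungi, *Streptococcus pneumoniae* and Flongle runs typically fall short even at 20 hours, and whether depletion would help is unproven. Check other bottle systems before relying on this approach, and do not extend it to unflagged bottles or uncultured blood.

## Deciding whether to deplete

Sequence direct extracts from several of your own positive bottles, pooled as usual. If most bases are microbial or coverage arrives in time, skip depletion, and meet any shortfall by sequencing longer or pooling fewer samples.

If most bases are human and coverage falls short, try depletion; saponin-based methods reportedly work in some laboratories. Barcode pure depleted and direct extracts from the same bottles, and run equal amounts together on a spare flow cell. Adopt depletion only if pores survive and it yields more microbial bases.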